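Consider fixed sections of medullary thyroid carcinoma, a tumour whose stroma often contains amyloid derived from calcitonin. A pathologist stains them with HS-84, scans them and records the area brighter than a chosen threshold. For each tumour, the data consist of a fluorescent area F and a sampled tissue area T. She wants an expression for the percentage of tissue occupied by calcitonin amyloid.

Let C be the true amyloid area, p the fraction labelled and R any other fluorescent area. Then F = pC + R, so F reliably estimates C only when p approaches one and R is negligible.

Neither condition is guaranteed. In F198S prion plaques of the cerebellum, p can approach zero while rims, probably amyloid-β, supply R. Whether thyroid deposits behave similarly needs testing.

Therefore, establish C independently from thioflavin S-positive, calcitonin-positive deposits on adjacent sections, and report 100 × C / T. Substitute F only if the outlines coincide, since equal totals can conceal cancelling errors.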